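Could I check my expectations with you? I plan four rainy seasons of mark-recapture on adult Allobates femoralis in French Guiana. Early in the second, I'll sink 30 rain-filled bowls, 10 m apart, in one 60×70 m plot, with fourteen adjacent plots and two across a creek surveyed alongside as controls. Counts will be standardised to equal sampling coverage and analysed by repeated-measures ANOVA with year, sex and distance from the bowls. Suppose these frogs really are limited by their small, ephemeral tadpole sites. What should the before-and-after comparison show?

Let's draw the timeline first. The bowls go in early in season two, but tadpoles need weeks to metamorphose and froglets need months to mature. Since we count adults, extra recruits should appear mainly in season three.

Now suppose we reach the wrong conclusion even though the controls look fine. Could a wet year have fooled us? Rain affects both recruitment and calling, but it falls on all seventeen plots, and standardising coverage helps with detectability. To mimic the bowls, it would have to favour their neighbourhood selectively, with the right delay, for two seasons. That is possible with one treated site, but unlikely.

What the controls see less well is movement. Males carry tadpoles tens of metres, sometimes over a hundred, and juveniles disperse, so the adjacent plots are partly treated. If they rose as much as the centre, we could mistake a broad benefit for a good year. Some spillover is likely, but erasing the contrast would require it to reach the farthest plots and cross the creek. Our distance term and cross-creek plots should therefore preserve the signal.

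Could we instead just be drawing adults in from next door? Adults are strongly site-faithful within a season and can use a pool without moving their territory, so this is probably minor. We would also see marked frogs shifting inward and neighbouring plots losing animals.

So, if tadpole sites are limiting, we expect little change in season two, then a clear rise in adults of both sexes in season three, persisting or growing in season four and consisting mostly of new, unmarked frogs. The rise should be greatest in and around the bowl plot and fade with distance, while the cross-creek plots show only background fluctuation. The evidence to look for is that divergence, the year-by-distance interaction.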